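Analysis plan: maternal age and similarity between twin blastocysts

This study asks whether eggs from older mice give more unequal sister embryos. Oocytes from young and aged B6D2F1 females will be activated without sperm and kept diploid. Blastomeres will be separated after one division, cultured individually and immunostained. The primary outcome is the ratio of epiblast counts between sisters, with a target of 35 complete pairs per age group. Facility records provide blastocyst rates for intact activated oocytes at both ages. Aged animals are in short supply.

We will start with SAGE 1-Step, a commercial single-step human IVF medium, and fix animal numbers only after comparing media on split parthenotes. Facility rates will not be used, because these embryos can largely fail in KSOM(aa) that supports intact parthenotes and split fertilized embryos alike. That evidence comes from one laboratory, with homemade medium and a different strain, so we will verify yield here.

At each age, shared activation batches will supply about 25 pairs to SAGE 1-Step and 25 to G-TL, alongside intact controls. We will report pairs forming two, one or no blastocysts at 72 hours. If only split parthenotes fail, another medium will be tried, however healthy the controls look. One medium will then serve both ages.

Each group's oocyte requirement will be 35 divided by the product of four fractions: diploid 2-cell formation, pair survival, two-blastocyst yield at its lower confidence bound, and recovery through imaging.

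Higher-to-lower NANOG count ratios will be compared with random binomial partitioning, with zeros reported separately. A roughly twofold imbalance will not itself be treated as poor culture.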